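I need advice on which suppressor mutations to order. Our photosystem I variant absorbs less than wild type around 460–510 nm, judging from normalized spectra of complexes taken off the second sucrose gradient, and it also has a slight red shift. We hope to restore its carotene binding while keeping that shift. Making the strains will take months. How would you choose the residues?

Ordinarily you would target the nearest carotene pocket, but that pocket may still be full. Wild-type complexes carrying more loose carotenoid through two gradients would give the same deficit. Before ordering anything, rerun both preparations side by side on fresh sucrose gradients in mild detergent, recover matching bands, and compare identically scaled difference spectra from before and after. Repeat if the deficit is still falling. Should it vanish while the red shift remains, you have no evidence of integral carotene loss to repair. Choose residues only for a persistent deficit confirmed by pigment analysis or structure.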